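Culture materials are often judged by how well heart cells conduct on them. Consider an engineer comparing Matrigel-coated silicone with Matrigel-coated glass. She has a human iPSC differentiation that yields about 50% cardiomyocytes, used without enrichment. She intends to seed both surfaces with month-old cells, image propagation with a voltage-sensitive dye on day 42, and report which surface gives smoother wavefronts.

Both materials may look poor on this schedule. When mixed cultures are dissociated beyond approximately day 20, their myocytes tend to settle in badly connected clumps, and the usual recovery period does not repair this. She should seed both surfaces together during days 12-18 and maintain the cells there until day 42. Age at imaging is unchanged, and the required 10 days of recovery are easily met. Evidence for the timing is narrow, so she should verify it on her surfaces by seeding on days 14, 18 and 24 and imaging all on day 42.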